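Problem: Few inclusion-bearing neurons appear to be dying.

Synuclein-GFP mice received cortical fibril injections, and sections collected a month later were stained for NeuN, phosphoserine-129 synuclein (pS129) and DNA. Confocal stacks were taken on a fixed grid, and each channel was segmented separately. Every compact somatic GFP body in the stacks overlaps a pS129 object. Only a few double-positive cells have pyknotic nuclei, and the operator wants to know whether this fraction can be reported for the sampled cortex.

Assessment: The double-positive count is suitable here. It becomes misleading when some GFP inclusions lack pS129, because those inclusions often belong to pyknotic cells, and demanding both signals then removes dying cells from the tally. In these stacks, GFP was segmented on its own and every body also carries pS129. The double-positive cells are therefore the entire inclusion-bearing population, and the rule has excluded nothing.

Action: Proceed with the existing analysis.

1. Match each double-positive inclusion to its nucleus through the depth of the stack.
2. Score the nucleus as pyknotic if it is shrunken and its chromatin is condensed.
3. For each mouse, divide pyknotic double-positive cells by all double-positive cells.
4. Give the NeuN-positive subset separately for statements about neurons, while leaving unlabeled cells in the overall total.

Report the value as the fraction that was pyknotic at collection. A small value is plausible, since fixed tissue shows only the cells caught dying at that moment. No restaining or recounting is needed.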